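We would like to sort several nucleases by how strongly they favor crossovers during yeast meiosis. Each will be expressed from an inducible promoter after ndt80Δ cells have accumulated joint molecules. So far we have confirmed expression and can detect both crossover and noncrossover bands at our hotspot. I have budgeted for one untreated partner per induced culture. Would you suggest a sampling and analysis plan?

Build in a way to end DNA breakage first. Otherwise, arrested cells keep generating noncrossover precursors, which your nucleases probably also cleave. Subtracting untreated partners could then put unbiased enzymes in your crossover-favoring group.

Use Rec104 anchor-away strains, adding rapamycin only after joint molecules have built up, typically at seven hours. Wait until background products stop accumulating, usually an hour, and verify this with rapamycin-only partners. Sample, induce, and resample four hours later. Score each culture by its crossover increase divided by its noncrossover increase, treating values near one as unbiased.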